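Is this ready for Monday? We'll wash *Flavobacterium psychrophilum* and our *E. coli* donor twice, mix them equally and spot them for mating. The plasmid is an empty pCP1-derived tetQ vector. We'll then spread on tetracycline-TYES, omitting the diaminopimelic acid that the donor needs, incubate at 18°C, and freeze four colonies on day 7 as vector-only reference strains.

One link is untested: colonies go from the selective plate to the freezer with survival as their only credential. Any selection that merely holds most cells back can pass off the remainder as the ones you wanted.

You have excluded the donor, but the recipient is the trouble. For reasons still unknown, it can yield hundreds of colonies on tetracycline-TYES at days 6–7 with no plasmid in the donor at all. Your reference strains could be plain wild type, however good the plate looks.

I'd postpone and exchange tetQ for aac(6′)-aph(2″) throughout your vector series. With 10 µg/mL gentamicin, genuine transconjugants take 3–4 days. Add a plasmid-free mating with matching cell numbers and plates, check both every day, and pick while it shows no growth. Freeze only isolates that restreak when the parent doesn't and yield plasmid on extraction.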